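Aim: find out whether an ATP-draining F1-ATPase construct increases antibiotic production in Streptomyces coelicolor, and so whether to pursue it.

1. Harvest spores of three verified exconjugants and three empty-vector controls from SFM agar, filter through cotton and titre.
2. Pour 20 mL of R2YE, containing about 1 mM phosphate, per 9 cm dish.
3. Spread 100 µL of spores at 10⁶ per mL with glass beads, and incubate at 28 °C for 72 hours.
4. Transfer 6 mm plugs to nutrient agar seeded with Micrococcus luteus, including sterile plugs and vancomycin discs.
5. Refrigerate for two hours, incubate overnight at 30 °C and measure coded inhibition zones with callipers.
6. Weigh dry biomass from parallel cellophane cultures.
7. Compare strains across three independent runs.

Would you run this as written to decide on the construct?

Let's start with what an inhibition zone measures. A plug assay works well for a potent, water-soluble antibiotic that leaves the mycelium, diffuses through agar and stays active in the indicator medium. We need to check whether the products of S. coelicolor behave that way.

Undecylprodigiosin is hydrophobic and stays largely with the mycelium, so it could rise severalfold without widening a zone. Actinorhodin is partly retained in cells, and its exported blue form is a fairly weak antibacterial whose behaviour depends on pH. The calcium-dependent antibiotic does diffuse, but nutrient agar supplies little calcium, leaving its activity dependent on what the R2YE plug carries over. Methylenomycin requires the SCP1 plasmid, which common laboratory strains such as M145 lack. We can cover these blind spots by analysing extracts before accepting a negative result. First, though, will our control be producing little enough to reveal an increase? We are spreading 10⁵ spores per plate, and such a crowded lawn may starve early, giving the control the very signal that the ATP drain is meant to supply.

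That is as far as deduction goes. We have a small amount of experimental data suggesting that 10⁵ spores can switch on the control and make zones look equal, while about 10³ can reveal the construct's advantage. Not every laboratory finds this, so we should test it by adding a density series.

We dilute each 10⁶ per mL suspension tenfold twice and spread 100 µL of all three concentrations, giving 10⁵, 10⁴ and 10³ spores on the usual 20 mL of R2YE, with matching cellophane plates. After 72 hours at 28 °C, we cut plugs from similarly covered areas. We then choose a density with reproducible growth and small control zones, and use it for the three independent runs. If zones still match, we compare mycelium and agar extracts by LC-MS before dropping the construct.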